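Dear colleague,

Restoring a deleted gene is meant to show what that gene can do. In the parasite Leishmania, however, a restored gene can make protein in culture and RNA in the sand fly, yet yield no detectable protein in the fly. Nobody knows why. Encouraging signs along the way simply don't guarantee the last step, which brings me to your plan.

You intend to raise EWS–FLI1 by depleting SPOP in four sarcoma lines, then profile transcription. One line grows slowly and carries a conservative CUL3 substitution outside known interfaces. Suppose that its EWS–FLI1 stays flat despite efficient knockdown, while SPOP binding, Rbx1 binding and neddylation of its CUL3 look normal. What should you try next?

Those three results, like the parasite's RNA, vouch only for intermediate steps. Trust them as proof of degradation and you might hunt for a compensating pathway when this one was already idle.

Even so mild a cullin change can impair degradation with assembly intact, apparently by loosening the adaptor's grip on substrate, although the evidence is thin. Express vector, wild type and variant at matched levels, briefly block the proteasome, and compare EWS–FLI1 recovered per SPOP. Then deplete CUL3 itself in all four lines. Weak binding, with no rise in this line alone, would implicate the variant, and you should then see whether wild-type CUL3 restores turnover.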